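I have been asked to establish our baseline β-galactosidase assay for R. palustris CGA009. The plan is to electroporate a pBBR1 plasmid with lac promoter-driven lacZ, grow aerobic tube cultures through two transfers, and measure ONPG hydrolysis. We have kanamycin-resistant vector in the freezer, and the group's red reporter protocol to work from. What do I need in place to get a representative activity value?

I should swap to a gentamicin marker and use 300 µg/mL gentamicin sulfate. With kanamycin, my tubes would grow while holding less than one lacZ plasmid per chromosome, making the baseline severalfold too low. Our red protocol can't reassure me, because pBBR1 holds up under kanamycin with mRFP but not with lacZ. After the second transfer, I'll use qPCR on total DNA to get marker copies per chromosomal dxs in three independent transformants, beside wild type and same-marker pBBR1-mRFP. If all have several copies and matching activity, I'll adopt that baseline.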